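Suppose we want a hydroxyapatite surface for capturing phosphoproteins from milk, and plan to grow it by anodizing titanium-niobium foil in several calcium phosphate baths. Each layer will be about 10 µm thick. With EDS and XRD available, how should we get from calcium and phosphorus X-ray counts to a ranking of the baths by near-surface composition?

Take the ranking counts from polished cross-sections, after recording surface EDS and XRD. Corrected counts give R = atomic % Ca / atomic % P for whatever volume the beam excites.

Write R(surface) = R(section) + d. Choosing R(surface) = 1.67 then selects R(section) = 1.67 − d, potentially passing over the mostly hydroxyapatite layer. For grade 4 titanium anodized in orange juice, d ranges from negligible to several tenths, so no fixed subtraction works. Check for it on this foil by reporting both values.

Rank on R(section) over the outermost 2 µm, and identify hydroxyapatite by XRD.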